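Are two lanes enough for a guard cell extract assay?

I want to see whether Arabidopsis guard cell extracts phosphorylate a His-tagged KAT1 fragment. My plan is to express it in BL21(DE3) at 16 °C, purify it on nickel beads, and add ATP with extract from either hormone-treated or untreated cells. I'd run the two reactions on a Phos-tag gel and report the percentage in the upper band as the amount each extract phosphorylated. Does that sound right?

That would overstate it. This fragment has an upper band as purified, at least partly from phosphate it already holds. The phosphate could be the work of E. coli's own kinases or could attach with no kinase involved, and neither account has the edge.

Compare your stock with and without alkaline phosphatase on the gel. If the upper band drops, treat the stock to gain more unphosphorylated protein, then purify the phosphatase away. The cleanup won't necessarily be total, so add time-zero and no-extract lanes, and report each percentage minus its time-zero value.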